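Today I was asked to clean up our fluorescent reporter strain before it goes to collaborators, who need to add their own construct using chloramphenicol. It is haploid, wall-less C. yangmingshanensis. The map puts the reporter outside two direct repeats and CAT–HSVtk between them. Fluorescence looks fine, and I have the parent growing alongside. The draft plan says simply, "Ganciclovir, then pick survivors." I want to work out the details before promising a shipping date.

Picking survivors only helps if the drug kills cells with the marker, and here ganciclovir will barely slow them. Its usefulness in Galdieria does not extend to this species. Nearly everything I picked would still be resistant to chloramphenicol.

So I am rewriting the plan around floxuridine, or 5-fluoro-2′-deoxyuridine (5-FdU), at 10 µg/mL. Once activated by HSVtk, it shuts down thymidylate synthase. A 20 mL culture takes 200 µg, in acidic medium without chloramphenicol.

Reporter and parent will each be grown with and without it. I cannot assume that conditions from one background fit ours exactly, so half and double doses go in too. My checkpoint is the end of week one, when most treated reporter cells should have died while the parent carries on. Then I wait for regrowth at roughly the end of week three.

Shipping has to come after cloning and verification, because a broken kinase also lets cells through. I will send only a clone with the shortened flanking PCR product, no cassette-specific product and renewed chloramphenicol sensitivity.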